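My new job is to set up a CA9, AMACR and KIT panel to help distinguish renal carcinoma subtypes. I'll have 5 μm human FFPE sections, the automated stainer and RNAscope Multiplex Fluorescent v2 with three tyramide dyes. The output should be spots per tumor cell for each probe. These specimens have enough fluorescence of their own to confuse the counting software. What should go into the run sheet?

The usual move would be to photobleach during pretreatment, while there are no probes, amplifiers or dyes to harm. The flaw is that bleaching ahead of hybridization makes the staining worse. I have only anecdotal grounds for that, and no settled cause. Alkali might degrade the RNA, or it could be oxidation, or too much processing on top of retrieval and protease.

I don't need the mechanism to choose the order. Bleaching between AMP3 and the first HRP reagent gives machine-countable spots with exactly this tissue type and chemistry. It also comes before all three dyes, which the bleach could destroy. It costs me half an hour and some rinses.

My run sheet will read as follows.

1. Perform normal pretreatment, hybridize the probes and complete AMP1, AMP2 and AMP3.
2. Take the slides out and rinse them briefly in PBS.
3. Lay them flat in a clear dish of 4.5% hydrogen peroxide and 24 mM sodium hydroxide in PBS.
4. Set the dish on a white lightbox for 30 minutes.
5. Rinse thoroughly with sterile deionized water and wash buffer.
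6. Resume with each channel's HRP reagent and fluorophore.

I can't assume that every original spot survives, so I'll first stain adjacent sections with POLR2A and dapB, bleaching one set and leaving the other alone. Imaging and analysis settings must match. Within each set I'll subtract dapB spots per cell from POLR2A spots per cell, because otherwise the removal of autofluorescent specks could look like lost RNA signal. I want reduced background, preserved corrected counts and a clean dapB slide.

If counts drop, I'll try a shorter bleach at the same position and repeat the comparison, since I don't know what shortening will do. If unbleached spots prove clear after all, I'll omit it. Otherwise, the panel gets its bleach after AMP3, for a duration that passes.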